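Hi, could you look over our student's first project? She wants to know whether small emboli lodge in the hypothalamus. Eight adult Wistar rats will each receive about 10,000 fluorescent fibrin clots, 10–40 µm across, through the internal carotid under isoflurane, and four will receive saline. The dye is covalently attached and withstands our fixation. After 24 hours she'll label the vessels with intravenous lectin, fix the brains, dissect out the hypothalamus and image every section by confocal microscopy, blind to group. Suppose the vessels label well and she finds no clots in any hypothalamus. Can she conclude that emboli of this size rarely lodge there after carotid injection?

I first want to know whether zero would be surprising. If the hypothalamus takes roughly one percent of the injected flow, which is only a guess, I'd expect about 100 clots per rat and 800 across the group. Even a tenth of that would be hard to miss by chance, so eight animals are enough. Clots of 10–40 µm are wider than capillaries and should be readily resolved, and she is imaging every section blind. The dye survives fixation, so I can dismiss sampling and processing as likely explanations.

Good lectin labelling tells me that the vessels were perfused and the imaging worked. It doesn't tell me that the clots reached the brain. They could stick in the syringe or leave through the pterygopalatine artery, which branches from the internal carotid in rats. Saline controls can't reveal that, and she is examining no other brain region.

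Even with perfect delivery, I have a problem with the 24 hours. These are small fibrin particles with a large surface for their volume, sitting against endothelium that releases tissue plasminogen activator. They could lodge, lyse and wash out within hours. Covalent attachment keeps the dye on the protein, but the dye leaves with the fragments when plasmin cuts it up. I don't know the lysis rate for this preparation, but nothing in the design excludes complete clearance, and the reopened vessels would label normally. Finding clots elsewhere at 24 hours would help, although clearance could differ between regions.

So I wouldn't let her draw that conclusion, because there is a serious risk of mistaking cleared or undelivered emboli for emboli that don't lodge. She could report only that none were detectable at 24 hours. To answer her question, I'd have her fix a group within minutes of injection and image the ipsilateral cortex alongside the hypothalamus to confirm delivery.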